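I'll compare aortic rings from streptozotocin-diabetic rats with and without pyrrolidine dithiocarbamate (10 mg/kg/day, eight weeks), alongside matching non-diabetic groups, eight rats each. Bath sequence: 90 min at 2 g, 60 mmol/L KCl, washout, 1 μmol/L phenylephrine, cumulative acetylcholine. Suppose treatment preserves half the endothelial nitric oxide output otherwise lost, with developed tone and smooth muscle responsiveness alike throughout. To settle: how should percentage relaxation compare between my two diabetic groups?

Percentage relaxation depends on the starting contraction, so a fixed phenylephrine dose could mislead if one group developed more tone. You have specified similar tone and smooth muscle responsiveness, which removes that explanation. The stretch and KCl challenge are shared, and potassium's depolarising effect reverses with washout.

The drug deserves a thought too, because dithiocarbamates chelate metals, can inhibit copper-zinc superoxide dismutase and form iron complexes that trap nitric oxide. To erase the benefit, enough would have to persist through dissection, 90 minutes in drug-free buffer and a further washout. That is unlikely at this dose, and any lasting effect on output is already included in your supposition.

The treated diabetic rings should therefore relax more to acetylcholine than the untreated diabetic rings, with a greater maximum and possibly a leftward shift, while probably remaining short of the non-diabetic curves. They need not fall exactly halfway, because relaxation saturates as nitric oxide rises, so preserving half the lost output may close more than half the gap at the highest concentrations. Express relaxation as a percentage of each ring's phenylephrine-induced tone and compare the full curves.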